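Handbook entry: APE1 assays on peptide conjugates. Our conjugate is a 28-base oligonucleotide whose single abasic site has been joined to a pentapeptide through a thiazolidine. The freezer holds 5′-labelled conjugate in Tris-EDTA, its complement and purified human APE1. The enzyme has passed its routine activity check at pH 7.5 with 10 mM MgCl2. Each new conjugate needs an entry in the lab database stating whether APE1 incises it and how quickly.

1. Run a second buffer, 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, beside the routine one. Routine buffer barely supports adduct incision even with micromolar enzyme, mainly because its magnesium is too high. Give both 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA.

2. Allow for EDTA from the stock, which can sequester all that magnesium.

3. Anneal cold just before use, because duplexes revert to abasic sites faster.

4. Titrate 0.1–600 nM APE1 at 30°C, sampling over 40 minutes. This slow reaction should saturate by about 20 nM, so past the plateau, incubate longer.

5. Quantify the adduct band by 20% urea-PAGE, since contaminating abasic DNA yields the same product. The slope of ln(fraction remaining) against time is −k.

6. Include enzyme-free, 10 mM EDTA, plain abasic and lesion-free controls to expose decay and nonspecific cutting.

7. Repeat with a 3′ label. Direct incision leaves peptide on the downstream fragment, slowing its migration.

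8. Record the buffer with the verdict. Enter "resistant" only if both buffers fail with excess enzyme and long incubation while plain abasic DNA is cut.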